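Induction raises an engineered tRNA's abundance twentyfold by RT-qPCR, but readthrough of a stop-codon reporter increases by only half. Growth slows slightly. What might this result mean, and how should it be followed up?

The likeliest explanation is that much of the extra tRNA isn't mature and charged. RT-qPCR can count precursors and uncharged molecules, and may favour undermodified ones because they reverse-transcribe more easily.

Start with a five- or six-point inducer titration, measuring growth and readthrough against a matched sense-codon reporter, with a no-tRNA control. If uninduced readthrough is already high, leaky expression has left little room for improvement, and you need tighter repression. Otherwise, consider these in order:

- Charging may be limiting. Run an acid-urea northern on RNA extracted cold and acidic, alongside a deacylated sample. If most is uncharged, supply more synthetase or amino acid.
- Maturation may be saturated. Longer bands on an ordinary northern indicate precursors, which usually call for native tRNA flanks or lower expression. Lower expression also helps modification keep pace. If your promoter has a transcribed operator, it may stay on the 5′ end and inactivate the tRNA. In that case, insert a hammerhead ribozyme that cleaves immediately before the tRNA's first nucleotide.
- Decoding may be limiting. If mature, charged tRNA rises substantially, suspect poor elongation factor binding or release factor competition. Try another stop-codon context, then a better tRNA scaffold or, for amber in E. coli, an RF1-deficient strain.

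The slight slowing could reflect expression burden or readthrough of native stops. An induced empty-vector culture will show whether the inducer itself contributes, and the sense reporter will reveal any general fall in translation masking your gain. For routine work, use the lowest induction that reaches the readthrough plateau.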